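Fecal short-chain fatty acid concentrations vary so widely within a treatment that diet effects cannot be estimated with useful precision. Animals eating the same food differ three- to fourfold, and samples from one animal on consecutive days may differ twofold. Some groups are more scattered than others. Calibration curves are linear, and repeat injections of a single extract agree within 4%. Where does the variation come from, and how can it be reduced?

The likeliest source is sample collection and handling. Your repeat injections clear the instrument, but test nothing before it. Feces keep fermenting after defecation, and the acids are volatile and unevenly distributed. Collect within 15 minutes, homogenize the whole stool, and immediately freeze sealed aliquots at −80 °C or acidify with metaphosphoric acid and freeze. Add an internal standard, such as 2-ethylbutyric acid, before extraction to correct for losses.

Real biological variation comes next. Most SCFA is absorbed, so transit time, water content and time since feeding strongly affect what remains. Standardize feeding and collection times, allow at least two weeks of adaptation, and pool three days per animal. Measure dry matter on a separate aliquot, and report molar proportions too, as they are usually steadier.

To locate the problem, extract three spots from each of several fresh stools, then three portions after mixing, plus one left out for two hours. Disagreement among spots alone indicates heterogeneity, among mixed portions indicates extraction error, and a shift on standing indicates handling. If all agree, the variation is mostly biological, and a crossover or more animals will help most.

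Analyze log concentrations, since scatter usually grows with the mean. If some groups remain noisier, check whether their samples waited longer before allowing unequal variances in the model.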